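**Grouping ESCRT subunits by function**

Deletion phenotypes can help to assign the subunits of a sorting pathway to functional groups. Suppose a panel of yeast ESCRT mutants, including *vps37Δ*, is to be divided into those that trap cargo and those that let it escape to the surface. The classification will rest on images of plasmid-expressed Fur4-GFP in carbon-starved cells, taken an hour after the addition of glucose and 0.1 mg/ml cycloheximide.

This design would misclassify *vps37Δ* as trapping its cargo. The mutant does recycle Fur4-GFP, but, contrary to the customary assumption, no return is detectable in cycloheximide. Whether other mutants respond likewise remains open, and normal clearance offers no assurance.

Use a galactose promoter to end synthesis. Follow 90 minutes of induction with 20 minutes in glucose and 60 without carbon. Refeed glucose and monitor surface signal and uracil uptake for an hour, with *vps37Δ* as the positive control. Assign the groups from these inhibitor-free measurements.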